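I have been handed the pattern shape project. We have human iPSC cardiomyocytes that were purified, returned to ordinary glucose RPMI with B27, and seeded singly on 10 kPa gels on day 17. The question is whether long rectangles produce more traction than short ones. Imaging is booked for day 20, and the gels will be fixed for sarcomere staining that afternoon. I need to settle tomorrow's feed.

Does glucose matter here? It would if I were following these cells for weeks, because glucose-fed singles can start strong, then fade and die early, particularly on stiff gels. For that job I would stay in lactate purification medium and, since labs disagree about the benefit, check it with a full-length comparison. But my cells are fixed on day 20, before that decline would develop. Glucose is adequate. I will feed as usual, pace at 1 Hz, and compare geometric mean forces between the shapes.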